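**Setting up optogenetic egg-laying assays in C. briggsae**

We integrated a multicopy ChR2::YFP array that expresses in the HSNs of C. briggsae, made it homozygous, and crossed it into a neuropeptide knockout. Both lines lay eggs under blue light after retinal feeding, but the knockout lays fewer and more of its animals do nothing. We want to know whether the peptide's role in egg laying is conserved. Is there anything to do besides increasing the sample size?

**Best answer:** First check whether two copies of your array harm the neurons. In C. elegans, the comparable transgene *wzIs30* disrupts HSN development in some homozygotes, whereas heterozygotes have normal-looking HSNs and respond well. If your knockout is more susceptible to such damage, sharing the array with the control will not cancel it, and more animals will not remove the bias. The evidence is qualitative and your array may be harmless, so test it.

Mate array-homozygous knockout males to knockout hermaphrodites lacking the array, and do the same with wild types. Pick fluorescent late L4 daughters, which all have one copy. In both backgrounds, compare these with homozygotes for adult egg retention and for HSN cell bodies, processes and vulval synapses.

If the second copy causes defects, assay freshly bred heterozygotes every time. Give 24 hours of retinal, include no-retinal controls, and score eggs, latency and nonresponders during 60 seconds of light in about 20 animals per group. If knockout HSNs remain abnormal, reduced laying cannot be assigned to signaling alone.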